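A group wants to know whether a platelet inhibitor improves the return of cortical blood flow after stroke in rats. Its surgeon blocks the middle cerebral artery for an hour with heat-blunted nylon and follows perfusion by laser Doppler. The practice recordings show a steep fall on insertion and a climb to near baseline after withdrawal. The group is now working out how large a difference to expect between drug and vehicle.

Start from what produces the recording. Define recovery as R = 100 × signal after withdrawal / preocclusion signal. The missing flow, 100 − R, consists of a part T caused by thrombosis and a part N with other causes. If a drug removes a fraction f of the thrombotic part, then, approximately:

Gain = f × T, where T ≤ 100 − R in controls.

Plain nylon acts mostly as a plug, and pulling it out leaves little obstruction. If R is 85, even a drug that halves T gains at most about 8 points, which animal variation can easily conceal. If added thrombosis brings R to 35, that ceiling exceeds 30 points. The design must therefore increase T. Collagen binds and activates platelets, so putting it on the filament should promote thrombosis that persists after removal.

This leads to the following procedure.

1. Cut, heat-blunt, mark and disinfect the nylon first, because heat and solvents may harm collagen.
2. Dip the insertion end repeatedly in 1 mg/ml fibrillar collagen made for aggregometry, and air-dry it.
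3. Calculate load as the batch's dry mass gain divided by the number of filaments. The mouse target is about 5 µg each. It rests on preliminary evidence and is only a starting point for rats.
4. Fix the dipping routine, recheck diameters, store the filaments dry and avoid heparin.
5. Pilot coated and plain filaments of equal diameter in vehicle-treated rats. Require flow below 20% of baseline, withdraw at 60 minutes and record for 60 more.
6. Look for a lasting deficit. Check collagen activity and load if there is none, and reduce the load if mortality is excessive.
7. Size the drug experiment from the pilot variance. Exclude perforations and failed occlusions, but retain animals with poor reflow, since R is the outcome.

Flow alone cannot prove that thrombi formed or that tissue was saved. Check any gain against swelling-corrected infarct volume and neurological scores at 48 hours.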